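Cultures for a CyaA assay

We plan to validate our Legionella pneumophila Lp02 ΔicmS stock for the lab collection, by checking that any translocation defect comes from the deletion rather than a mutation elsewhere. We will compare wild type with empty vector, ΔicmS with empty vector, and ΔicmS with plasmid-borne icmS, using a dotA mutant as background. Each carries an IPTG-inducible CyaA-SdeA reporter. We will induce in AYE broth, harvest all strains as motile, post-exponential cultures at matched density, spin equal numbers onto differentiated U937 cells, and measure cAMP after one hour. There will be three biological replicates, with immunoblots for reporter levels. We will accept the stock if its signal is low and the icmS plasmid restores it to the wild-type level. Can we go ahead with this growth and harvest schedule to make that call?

Legionella becomes most infectious as it leaves exponential growth, so motile, post-exponential cultures should give you a strong wild-type signal against which to see a defect. The main danger with timing is harvesting strains in different physiological states, which can make a lagging culture look translocation deficient. You are matching both density and motility, which deals with that well.

The reporter also suits the question. SdeA depends strongly on the IcmS and IcmW adaptor complex for efficient delivery, so I would expect the deletion to lower cAMP substantially. It may stay above the dotA background, because the secretion apparatus is still present without IcmS, and that would be no reason to reject the stock. Native effector levels vary with growth phase, but your fusion is induced with IPTG, and the immunoblots will show whether a low signal could simply reflect less reporter.

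Differences during infection are unlikely to fool you either. Spinning equal numbers onto the cells reduces any effect of swimming on contact, and one hour is too short for the mutant's poor intracellular growth to change bacterial numbers appreciably. Flagellin can provoke rapid death in restrictive mouse macrophages, but that is much less of a concern in a short U937 infection. Lp02 does need thymidine unless a plasmid supplies thyA, though I take that to be part of your routine culture, since the strains would not otherwise reach harvest.

That leaves the logic of the rescue. A second mutation that damaged the secretion machinery should still impair delivery after icmS is supplied, so such a stock would fail your criterion. The empty vectors account for plasmid carriage, making a return to wild-type signal good evidence that the missing icmS caused the defect. It would not exclude mutations with no effect on this assay, but your stated claim does not require that.

Yes, go ahead with the schedule and acceptance rule as written. I am quite confident they can support the call you want to make.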